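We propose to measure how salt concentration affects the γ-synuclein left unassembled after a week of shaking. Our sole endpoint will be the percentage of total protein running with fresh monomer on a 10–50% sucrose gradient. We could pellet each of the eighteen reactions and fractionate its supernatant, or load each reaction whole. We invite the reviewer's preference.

Review. Assigning species by depth always makes me ask what else could settle in the same place, since companions get counted as one. In whole synuclein reactions, dense oligomers can join fibrils in 50% sucrose and inflate the fibril estimate. That may well happen here. To mislead, however, it needs a conclusion that depends on telling those two apart. Your endpoint puts both outside the monomer zone, so confusing them changes neither numerator nor denominator.

Load the reactions whole, as pelleting would add eighteen spins without improving the answer. Run at 113,000g for four hours, quantify every fraction including the bottom, correct for fraction volumes, and report the monomer zone's share.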